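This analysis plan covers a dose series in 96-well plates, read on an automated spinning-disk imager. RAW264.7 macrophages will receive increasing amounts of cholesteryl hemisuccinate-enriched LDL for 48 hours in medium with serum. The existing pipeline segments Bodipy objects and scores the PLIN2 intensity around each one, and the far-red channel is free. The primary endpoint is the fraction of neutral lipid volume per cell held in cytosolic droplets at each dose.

PLIN2 scores alone could inflate this endpoint, because hemisuccinate loading can produce PLIN2 rings around endolysosomal lipid. We will therefore add LAMP-2 in far red and profile each object in single slices, setting the threshold so that droplets in acetylated LDL wells stay negative. Flanking LAMP-2 peaks will designate an endolysosome regardless of PLIN2. The endpoint is PLIN2-positive volume without a LAMP-2 ring, divided by total Bodipy volume. Double-positive and unresolved objects will be reported separately. Findings differ between laboratories and may not apply here, so a pilot plate will check for double rings.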